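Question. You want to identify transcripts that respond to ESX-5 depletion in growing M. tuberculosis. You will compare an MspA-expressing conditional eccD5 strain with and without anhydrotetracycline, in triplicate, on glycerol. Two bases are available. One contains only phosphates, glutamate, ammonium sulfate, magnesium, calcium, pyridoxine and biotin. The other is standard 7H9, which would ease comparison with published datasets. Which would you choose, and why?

Model answer. The design keeps a defective cell growing by making it more permeable. Because a general pore does little to select what passes, this also changes the cell's exposure to the rest of the medium. Concentrations chosen for intact cells may then become harmful.

Here the pore is MspA and the defect is reduced ESX-5 activity. The combination grows poorly in 7H9, probably because incoming metals are not detoxified, although that mechanism is unproven. Transcripts reflecting metal stress and delayed growth could thus be mistaken for direct responses to depletion. The untreated sample would not be a clean baseline either, since the conditional porin strain can lag without repression.

I would choose the first base. Merely taking copper out of 7H9 would fail, because its zinc, about 3.5 µM, is independently inhibitory. Its iron is tolerated, so 40 mg/L ferric ammonium citrate can go into all cultures if growth is too poor for RNA extraction. I would supplement with 0.5% glycerol and 0.01% tyloxapol, leaving out albumin and Tween. Wild type carrying MspA cannot validate the medium, as it grows normally even with both metals present. Before harvesting, I would instead confirm that, with no copper or zinc added, the repressed porin strain matches the unrepressed controls while a repressed empty-vector strain stays inhibited.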